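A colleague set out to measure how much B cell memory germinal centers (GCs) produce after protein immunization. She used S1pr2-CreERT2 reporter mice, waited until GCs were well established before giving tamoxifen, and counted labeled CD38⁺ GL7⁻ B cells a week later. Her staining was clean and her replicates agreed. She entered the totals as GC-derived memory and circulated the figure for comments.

The totals may be about twice the true output. Even in established responses, this driver labels activated cells that form memory outside GCs. An isotype filter would remove authentic unswitched GC descendants, and antigen selection could increase contamination.

She should repeat the experiment with ZsGreen and a doxycycline-repressible H2B-mCherry division reporter, beginning doxycycline three days before tamoxifen. Labeled memory as mCherry-dim as the same animal's GC cells is predominantly GC-derived. Because evidence across laboratories is inconsistent, she should verify higher mutation loads, CD80, and PD-L2 in that fraction.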